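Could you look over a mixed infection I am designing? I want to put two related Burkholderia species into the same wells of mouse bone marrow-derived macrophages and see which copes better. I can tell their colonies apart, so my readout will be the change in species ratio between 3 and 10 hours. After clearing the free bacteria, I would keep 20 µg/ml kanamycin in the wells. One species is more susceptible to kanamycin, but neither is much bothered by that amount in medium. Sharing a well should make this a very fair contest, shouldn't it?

You could end up declaring a winner between two species that handle macrophages equally well. In these host cells, 20 µg/ml kanamycin over seven hours reduces recovery of two related Burkholderia species, and the more sensitive one loses more. Without the drug, they multiply similarly. Tolerance in medium does not protect you from this, and a shared well cannot cancel a treatment that affects its occupants unequally.

First confirm that your kill dose eliminates each species in your culture medium. Two hours at 500 µg/ml is workable for these bacteria. Infect for an hour at a total of one bacterium per cell, run that kill step, wash well, and use antibiotic-free medium from then on. Plate lysates at 3 and 10 hours after infection. Your competitive index is the ratio of species A to species B at 10 hours, divided by the same ratio at 3 hours.

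Growth outside the cells could also shift that index, so plate each supernatant and score both colony types there. Hold the contest with no kanamycin in its final seven hours.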